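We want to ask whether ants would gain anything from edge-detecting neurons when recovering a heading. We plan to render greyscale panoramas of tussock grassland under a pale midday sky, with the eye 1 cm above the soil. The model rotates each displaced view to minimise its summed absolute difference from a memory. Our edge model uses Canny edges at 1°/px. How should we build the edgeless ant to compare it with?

Start by listing everything your edge stage does. Besides finding contours, it turns any uniform expanse into zeros. When a processing step makes two changes and the control makes neither, the one you care about collects the credit for both. In a score that adds up differences, the incidental change can be substantial, because the largest contrasts count most.

Your uniform expanse is the sky. With untouched intensities, mismatches between pale sky and dark grass probably dominate, so that the model lines up nearby silhouettes, the very things that shift most as the ant moves. Your edgeless ant would be needlessly bad, and you could infer a need for edge detectors where suppressing the sky would do. At 1°/px in simulated tussocks, that alone can lift pixels from about last place to level with edges.

So give the control a black sky. Take the renderer's sky mask, confirm that it spares bright soil, and set those pixels to zero in both memory and current view, keeping all other intensities. Check that this reduces the contrast between sky and terrain. Then displace the views sideways, count heading errors above 22.5° as failures, and find the distance at which 10% of locations fail. Report raw greyscale too, but argue for edge detectors only if they beat the black-sky control.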